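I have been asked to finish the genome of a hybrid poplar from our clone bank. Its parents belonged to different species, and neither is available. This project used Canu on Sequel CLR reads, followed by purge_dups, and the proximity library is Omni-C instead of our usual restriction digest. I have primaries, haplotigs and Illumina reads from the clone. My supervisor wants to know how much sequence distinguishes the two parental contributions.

Changing the assembler and library does not change how FALCON-Phase places haplotigs, and that happens before it uses any contacts. It keeps only the stretch that aligns to a primary. In a hybrid, the overhanging ends may be exactly the parent-specific DNA I am supposed to measure, so a default run could understate the answer by many megabases.

First I need the input length and a Merqury spectrum. Then I will alter the placement script to give every placed haplotig a start of zero and an end equal to its own length, leaving the primary coordinates as aligned. Minced length should match the input closely once I account for unplaced haplotigs. After phasing, the two phases pooled should be missing scarcely more half-depth k-mers than before.

For the divergence estimate, I will align unzip-style haplotigs against phased primaries. Comparing pseudohaplotypes would count copied primary sequence as agreement between the parents.

This fix is not widely validated, and it only ensures that the ends survive. I will inspect long reads across the large differences before trusting their positions.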